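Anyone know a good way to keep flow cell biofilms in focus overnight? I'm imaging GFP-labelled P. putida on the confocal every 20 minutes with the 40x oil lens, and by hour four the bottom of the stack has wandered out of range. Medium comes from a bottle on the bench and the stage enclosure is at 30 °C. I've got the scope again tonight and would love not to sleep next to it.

It's most likely thermal drift, so warm the enclosure, objective and mounted flow cell for two to three hours, and use hardware focus lock on the coverslip if available.

- Keep the medium at 30 °C, with a bubble trap, since cooler medium shifts focus and releases bubbles as it warms.
- Clamp the flow cell and tape down the tubing with slack so it can't tug.
- Without focus lock, use software autofocus on the coverslip reflection, since GFP autofocus follows the growing biofilm.
- Add 10 to 15 µm below the glass and extra headroom above, then realign afterwards.

Watch the coverslip position for three timepoints with flow running before leaving. Steady creep suggests temperature, while jumps suggest tubing or bubbles.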